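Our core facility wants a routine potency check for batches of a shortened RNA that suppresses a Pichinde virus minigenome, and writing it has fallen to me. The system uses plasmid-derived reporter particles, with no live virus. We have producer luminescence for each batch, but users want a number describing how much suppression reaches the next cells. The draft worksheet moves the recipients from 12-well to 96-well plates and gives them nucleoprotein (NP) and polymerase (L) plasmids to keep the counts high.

High counts are useless to me if strong and weak batches look alike. With Tacaribe virus, extra NP and L in recipients can largely hide interference despite reduced minigenome packaging, probably because the RNAs no longer compete for machinery. I can't assume Pichinde behaves identically, so I need to check.

I'll divide each supernatant between plasmid-free recipients and recipients given both helpers. For each kind, potency will be 1 − (signal with the shortened RNA / signal without it). If potency appears only in plasmid-free cells, the helpers are concealing it.

The plasmid-free value goes on the certificate, as long as the uninhibited control sits well above background from producers without L and drops with dilution. Nanoluciferase is my first choice for gaining sensitivity.

This system might still need helpers to give any signal. A 96-well well has roughly a twelfth the area of a 12-well well, so I would scale the doses accordingly and then titrate. Even small doses might mask inhibition, so I won't fail a batch without repeating the dilution check.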